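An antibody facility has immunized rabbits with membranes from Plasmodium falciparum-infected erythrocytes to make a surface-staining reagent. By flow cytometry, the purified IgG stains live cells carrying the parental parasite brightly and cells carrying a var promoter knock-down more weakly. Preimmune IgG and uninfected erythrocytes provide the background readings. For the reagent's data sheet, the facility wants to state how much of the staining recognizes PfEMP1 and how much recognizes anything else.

**1. Can the weaker signal be listed as staining of other antigens?**

That would probably overstate it, because the knock-down appears to display some PfEMP1 still. With human sera, expect about half of the knock-down signal to come from that residue. The proportion for rabbit IgG needs measuring.

**2. How should the facility obtain its figure?**

It should use a matched SBP1 knockout, which cannot export PfEMP1 to the surface. Failing that, it should expose intact knock-down cells to 10 µg/mL TPCK-treated trypsin for 15 minutes at 37 °C, add inhibitor, wash, and stain them beside mock-treated parental cells. With background-corrected baseline signal T and parental signal P, PfEMP1 accounts for (P − T)/P and everything else for T/P.

**3. Would more enzyme give a cleaner answer?**

No, because selectivity depends on dose. RIFINs reportedly withstand mild digestion but are cut at 1 mg/mL, so their loss would be credited to PfEMP1. Support for the correction is limited, so the facility should seek a plateau across 0, 5 and 10 µg/mL and confirm RIFIN survival by Western blot.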